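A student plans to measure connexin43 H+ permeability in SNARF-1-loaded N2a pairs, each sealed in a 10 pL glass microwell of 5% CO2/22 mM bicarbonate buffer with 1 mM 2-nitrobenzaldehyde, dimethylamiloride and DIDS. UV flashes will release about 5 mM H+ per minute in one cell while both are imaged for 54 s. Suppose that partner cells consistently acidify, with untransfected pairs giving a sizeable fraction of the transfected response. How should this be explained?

If I picture myself as the partner cell, I am sealed in with a neighbour that receives about 4.5 mM acid over 54 seconds. Its bicarbonate converts some of that acid to CO2, which crosses my membrane regardless of dimethylamiloride or DIDS. An open bath would carry it away, but here glass traps it, and the bicarbonate outside me cannot mop up CO2.

Is there enough to matter? Assuming a 1.5 pL neighbour and half its acid becoming CO2, roughly 3 fmol spreads through 10 pL. That adds about 0.3 mM to the initial 1.2 mM. The gas reaches me almost immediately and hydrates over several seconds even without carbonic anhydrase. With ordinary buffering, I lose roughly 0.05 pH units while my neighbour loses perhaps 0.2, all without a junction.

Could stray UV be uncaging acid inside me? Possibly, but good targeting should keep that small, whereas the CO2 transfer happens even with perfect aim.

Stepping back, I would attribute the untransfected response mainly to trapped CO2. N2a cells have very little endogenous coupling, and the same gas transfer will inflate the apparent connexin43 permeability. Subtraction is only approximate because both routes dissipate the same gradient. I would test two non-touching cells in one well, expecting acidification that survives junction blockade but largely disappears in CO2-free HEPES, which would also exclude stray UV. I would then measure permeability in HEPES or under rapid superfusion, confirming that untransfected partners stay nearly flat.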